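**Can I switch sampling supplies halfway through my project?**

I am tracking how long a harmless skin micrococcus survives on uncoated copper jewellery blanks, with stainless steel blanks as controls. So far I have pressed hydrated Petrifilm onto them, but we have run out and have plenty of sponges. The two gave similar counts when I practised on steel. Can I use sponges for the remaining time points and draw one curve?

**Best answer:** No, because the switch could masquerade as killing. Despite agreeing on steel, pressed film can recover 100–1,000 times more colonies from copper than sponges or swabs. The likely reason is that damaged cells revive on gel but cannot withstand being rubbed off and washed out. Order more film, or repeat the series with sponges, and never pool them. Your organism may behave differently, so try both on separate, equal areas of each metal at matched times. Subtract the mean log10 sponge count from the mean log10 film count, then compare that gap between metals.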